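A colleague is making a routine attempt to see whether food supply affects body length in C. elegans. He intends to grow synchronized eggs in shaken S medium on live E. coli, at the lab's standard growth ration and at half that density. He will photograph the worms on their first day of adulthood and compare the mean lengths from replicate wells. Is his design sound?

It is. Halving food threatens a comparison like this when larvae in liquid are eating heat-killed E. coli, because they can arrest as dauers and never reach the stage to be measured. His bacteria are alive, and practical experience, though not a recorded dilution series, puts dauer formation on live food at around a 30- to 40-fold dilution. A twofold cut is nowhere near that. He should start the eggs on both rations, photograph the young adults and compare their lengths as planned.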